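The lamps in an MRI room can be dark and still add radio noise to a faint deuterium signal, probably because their power supplies stay live. Flicking the wall switch won't expose noise present in both positions. Cutting the circuit at its breaker can.

Similarly, a traditional mutation meant to stop bacterial RNA polymerase binding a stress signal spares most of the contacts that recognise it. Some binding possibly survives, making the site seem unimportant. In both cases, "off" is accepted without comparison to true absence.

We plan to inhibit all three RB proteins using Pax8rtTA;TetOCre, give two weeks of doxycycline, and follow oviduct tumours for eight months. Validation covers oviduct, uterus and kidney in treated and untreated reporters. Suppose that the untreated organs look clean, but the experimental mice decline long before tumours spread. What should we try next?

This plan also trusts an off state, and any remaining activity can matter if something magnifies it.

| Case | Assumed off | Magnifier |
|---|---|---|
| MRI | Dark lamps | Sensitive receiver |
| Polymerase | Mutated site | Possibly the survival response |
| Mouse | Uninduced Cre | Multiplying recombined cells |

Three clean organs understate leak, so the decline could be wrongly blamed on tubal disease.

This line recombines in thymic epithelium without doxycycline, and RB family inhibition there causes fatal overgrowth. Choose tissues by where the mutation could do harm as well as where Pax8 is expressed. Collect thymus, especially from untreated reporters, and score labelling among keratin-positive cells. Then compare thymus weight and histology in the real genotype, treated and untreated, with Cre-negative littermates.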